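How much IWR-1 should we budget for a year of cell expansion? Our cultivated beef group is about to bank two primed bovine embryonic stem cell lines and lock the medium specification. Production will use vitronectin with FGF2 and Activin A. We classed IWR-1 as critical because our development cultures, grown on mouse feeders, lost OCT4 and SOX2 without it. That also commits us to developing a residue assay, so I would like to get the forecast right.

Your development data came from two cell types sharing a dish, and the fibroblasts probably provided the WNT that made IWR-1 critical. Under your production conditions, bovine cells can retain both markers for four passages or longer without it, provided nobody activates WNT. Settle that before forecasting, particularly as other groups report mixed outcomes and your lines need their own check.

Begin by adapting both lines to vitronectin. Use N2B27 with 1% low-fatty-acid BSA, FGF2 and Activin A at 20 ng/mL apiece, and IWR-1 at 2.5 µM. Replate every three to four days at 1:5 to 1:10, with 10 µM Y-27632 at plating.

Next comes the test that drives your budget. Keep IWR-1 in half the cultures and remove it from the rest, then add the WNT agonist CHIR99021 at 3 µM to half of each group. Run an inhibitor-free feeder culture as a control for marker loss. Compare expansion, OCT4 and SOX2 after four to five passages, which takes roughly two to three weeks.

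Among the vitronectin groups, expect only the agonist without inhibitor to fail. That would show that the pathway responds and your IWR-1 works, but that routine culture gives it little to block. If the group receiving neither also fails, leave IWR-1 in the specification and investigate feeder carryover or the cells' own WNT.

Check the growth factors by dropping them one at a time, but plan to buy both. Cells die without FGF2 and differentiate without Activin A.

Finally, a few weeks of staining cannot qualify a year of production. The long-term evidence comes from medium containing IWR-1, so bank with it while you verify karyotype, differentiation and stability past 30 passages in its absence. Budget 2.5 µmol per liter for banking, reference cultures, derivation and feeder work, and make the production order conditional on that validation.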